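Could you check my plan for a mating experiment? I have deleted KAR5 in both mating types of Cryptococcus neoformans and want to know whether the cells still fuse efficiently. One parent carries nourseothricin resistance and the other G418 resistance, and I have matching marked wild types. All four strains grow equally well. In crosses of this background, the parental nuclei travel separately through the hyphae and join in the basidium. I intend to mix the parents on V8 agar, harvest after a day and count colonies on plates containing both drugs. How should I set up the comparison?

Your colony assay suits this question, and you can read it in the usual way.

A double-resistant colony requires two cells to fuse and their product to grow. That becomes a complication where nuclei normally join soon after the cells do. In C. deneoformans, for example, losing KAR5 from even one parent can cost two thirds or more of the colonies while leaving cell fusion intact. Your nuclei stay apart until the basidium, however. Wild-type and mutant products alike begin growing without karyogamy, so the step that needs Kar5 comes after the one you are scoring.

1. Grow the four strains under the same conditions, wash them and adjust them to equal density.
2. Mix opposite mating types in equal numbers. Include wild type by wild type, each mutant by its wild-type partner, and mutant by mutant, using at least three independent sets of cultures.
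3. Spot equal volumes on one batch of V8 agar, along with each parent alone. Incubate in the dark at room temperature for 24 hours.
4. Scrape each spot into water and plate serial dilutions on double-drug and nonselective agar. Use the same dilution series for every cross. The unmixed parents should give no colonies on the two drugs together.
5. Incubate all the crosses alike, and count plates with well-separated colonies.
6. Correct for dilution and plated volume, then divide double-resistant colonies by total colonies to obtain each frequency.
7. Divide each mutant frequency by the wild-type frequency from the same day, and report the ratios with their spread.

A ratio near one means that the deletion has no detectable effect on cell fusion, which is what I would expect here. A reproducibly low ratio would point to less efficient pairing or fusion. You do not need heavier plating or a separate fluorescence assay before going ahead.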